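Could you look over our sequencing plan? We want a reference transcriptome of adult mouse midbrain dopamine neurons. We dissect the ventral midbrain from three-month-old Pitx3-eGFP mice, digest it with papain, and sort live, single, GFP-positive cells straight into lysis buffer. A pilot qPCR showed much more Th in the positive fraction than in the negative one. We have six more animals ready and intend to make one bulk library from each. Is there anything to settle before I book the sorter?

GFP is your only test of cell identity. Pitx3 also labels mostly medial neurons low in dopamine transporter (Dat, Slc6a3), roughly half of them non-dopaminergic. They can rise from about a tenth of labelled cells in tissue to over half after sorting, and such a pool would still pass your Th qPCR.

Add a Dat-Cre-driven red reporter and collect live, nucleated singlets carrying both colours. Validate an aliquot cell by cell, and report that Th-positive, Dat-low subtypes are excluded.

If you must use these six mice, index-sort and sequence single cells instead. Sum counts per animal from clusters co-expressing Th, Slc18a2 and Slc6a3, keeping Dat-low clusters apart. A GFP-only bulk library should be called Pitx3-expressing neurons.

Either way, count GFP, TH and Slc6a3 overlap in age-matched sections spanning the midbrain, midline included. For each group, compare its sorted fraction s with its tissue fraction t using relative recovery, [s/(1−s)]/[t/(1−t)]. Take abundances and subtype weights from tissue. Evidence for the size of the shift is limited, so rely on your own counts.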